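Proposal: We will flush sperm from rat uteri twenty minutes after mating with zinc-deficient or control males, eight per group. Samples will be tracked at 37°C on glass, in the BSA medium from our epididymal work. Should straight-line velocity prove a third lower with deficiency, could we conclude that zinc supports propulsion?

Review: The method was established on cells with a different history from these. When a cell's surface changes, whatever kept it off the chamber wall may stop working, and an anchored cell that still beats can be logged as a slow swimmer. If the diet made ejaculated sperm stickier, you would see this deficit with propulsion intact.

For rats that is only a suspicion. In mice, however, about three quarters of fresh ejaculated sperm stick to glass by their heads despite BSA, while epididymal sperm seldom do, probably because gland secretions alter the surface. Please split a fresh uterine sample between bare chambers and ones with both faces coated in a dried film of 0.5–1% agarose. Count fixed heads with beating tails, and accept a surface at roughly 10% attachment or less, with beating unimpaired. Then compare diets using unattached tracks, and report each male's attached fraction.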